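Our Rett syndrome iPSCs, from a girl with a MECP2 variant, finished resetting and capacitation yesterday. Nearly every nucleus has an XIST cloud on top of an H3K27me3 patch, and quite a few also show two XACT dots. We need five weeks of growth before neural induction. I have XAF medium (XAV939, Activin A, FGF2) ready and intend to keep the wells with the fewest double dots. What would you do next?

Keep the wells with double dots too. XACT can stay on after an X is newly silenced, and your overlapping clouds and patches indicate successful inactivation.

The bigger change is to replace XAF with E8. Prolonging Wnt inhibition will not safeguard that chromosome, and XIST fades over weeks in XAF while largely holding in E8.

Bank cells today, then restain midway and before induction, scoring erosion where cloud and patch have both gone. This guidance has little testing behind it, so also confirm that individual cells express only one MECP2 allele.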